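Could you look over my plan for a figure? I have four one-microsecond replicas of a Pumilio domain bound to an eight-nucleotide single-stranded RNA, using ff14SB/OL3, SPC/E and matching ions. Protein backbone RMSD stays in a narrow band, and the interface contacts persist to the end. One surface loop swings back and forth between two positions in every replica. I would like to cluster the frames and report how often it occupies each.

Your plan is sound. Loop motion deserves suspicion when ff19SB/OL3 is paired with polarizable O3P water, which can disorganize the protein. Late contact loss in OPC would also need a cross-check. You used ff14SB/OL3 in SPC/E, so neither cause is present, and reversible switching on an intact complex can be analyzed as usual.

1. Drop the initial relaxation from each replica and align the remaining frames on the protein backbone around the loop, leaving out the loop itself.
2. Pool the frames and cluster on loop backbone RMSD without refitting, so that all replicas share the same state definitions.
3. For each replica, divide the frames in each state by the total. Report the mean fraction, with the standard deviation across replicas divided by two as its standard error.
4. Count the transitions. If there are only a handful, call the populations approximate.
5. Show the central structure of each cluster.

There is no need to rebuild the system. Name the force field in the caption and present the populations as its predictions.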